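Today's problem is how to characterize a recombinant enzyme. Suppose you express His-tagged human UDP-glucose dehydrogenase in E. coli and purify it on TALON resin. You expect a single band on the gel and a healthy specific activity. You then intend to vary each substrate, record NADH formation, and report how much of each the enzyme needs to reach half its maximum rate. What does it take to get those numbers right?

A gel tells you which proteins are present, and it says nothing about a small molecule riding on them. Here, about three subunits in four carry UDP-4-keto-xylose. This inhibitor holds the hexamer in an inactive state, so the reaction starts with a lag that looks like the enzyme's own behavior. Your specific activity will still look fine.

Now consider your constants. The inhibitor competes with UDP-glucose, so that apparent Km roughly doubles. The bigger error is for NAD+, at very roughly ten to twenty times. We think that is because it takes extra NAD+ to activate the inhibited hexamer.

You might reach for more salt, longer dialysis or a sizing column, but the inhibitor survives all three. What works is borate. While the protein is still on the resin, after the routine washes, apply 50 mM sodium tetraborate, 100 mM NaCl, pH 9.2, with no glycerol. Watch the outflow at 260 nm until the nucleotide peak has passed, then elute and dialyze. Make that wash your default whenever you prepare this enzyme from E. coli for kinetics.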